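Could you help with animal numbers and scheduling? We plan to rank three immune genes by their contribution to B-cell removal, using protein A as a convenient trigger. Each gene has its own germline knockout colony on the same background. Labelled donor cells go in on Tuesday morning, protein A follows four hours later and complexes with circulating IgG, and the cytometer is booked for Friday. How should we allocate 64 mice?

Allocation depends on what each comparison measures, and yours assumes that every deletion leaves the rest of the process intact. Removing one component often harms another, and the combined damage is then assigned to the first. In E. coli, the library knockout of the regulator yqhC also cuts into the gene that it regulates, a bias that no number of replicates will reveal.

For you, the second casualty could be each colony's antibodies. That is probably why C1q-deficient mice respond weakly, and it needs checking in your lines. A gene could top your ranking merely because its knockout supplies poor IgG for protein A.

Start on Monday, therefore, by giving all genotypes the same IgG: 1 mg of one polyclonal human batch intraperitoneally, 24 hours before transfer. Adjusting statistically for total IgG won't substitute, because subclass composition also matters. Divide the mice into eight supplemented groups of eight, covering wild-type and three knockouts, each with protein A or vehicle. On Friday, confirm serum IgG and calculate depletion against each genotype's vehicle mean. Rank only the gaps that remain, and only as finely as their confidence intervals allow.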